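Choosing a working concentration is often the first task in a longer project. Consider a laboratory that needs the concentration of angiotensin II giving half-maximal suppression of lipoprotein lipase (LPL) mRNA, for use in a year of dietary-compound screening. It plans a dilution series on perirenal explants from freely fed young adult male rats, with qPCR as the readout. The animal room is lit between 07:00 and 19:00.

Collect the fat at about 13:00, six hours after the lights come on. A half-maximal concentration has meaning only when the tissue can respond, and that ability varies across the day. Perirenal fat is responsive at mid-light and at lights-off, but may show no suppression when removed at lights-on or mid-dark. This pattern follows the abundance of phospholipase C β4 (PLCβ4), the enzyme thought to transmit the signal.

The customary early dissection can therefore produce a flat curve despite full food hoppers. Fitting software may still return a number, and every later screen would inherit that meaningless dose. A 09:30 start offers no assurance, because responsiveness at that hour is unknown.

Build the curve in five stages.

1. Verify the window locally, since it is only coarsely mapped. Compare the hormone's effect in fat taken at 07:00 and 13:00, using ΔΔCt as defined below, and estimate sample size from the variation among rats.
2. For the main series, start at 13:00 and take further donors directly afterward, noting when. Supply food and water up to euthanasia, as fasting reduces PLCβ4 even at a favorable hour.
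3. Remove the perirenal depot quickly and freeze a fragment. After a fixed preincubation, expose each rat's explants to vehicle and every dilution for 18 hours. Include 1 µM as a reference, recognizing that it greatly exceeds blood concentrations.
4. Compute ΔCt = Ct(LPL) − Ct(reference), then ΔΔCt = ΔCt(dose) − ΔCt(vehicle) within each donor. Relative expression equals 2^(−ΔΔCt).
5. Fit a sigmoid to expression against log concentration, accounting for donor. Accept its midpoint only if suppression is clear and both plateaus are defined.

When even the reference dose fails, examine the collection records, food access and PLCβ4 protein. Suppression by 10-100 nM phorbol myristate acetate indicates that the pathway below PLCβ4 is intact. Once a working dose is chosen, retain the same collection schedule throughout screening.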